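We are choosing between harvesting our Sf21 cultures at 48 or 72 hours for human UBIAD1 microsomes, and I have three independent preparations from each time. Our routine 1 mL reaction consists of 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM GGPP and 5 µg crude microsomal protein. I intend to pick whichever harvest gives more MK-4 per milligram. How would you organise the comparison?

Your approach is sound. MK-4 assays can read low when they inherit the magnesium supplement customary for UbiA enzymes. With human UBIAD1 microsomes, added Mg²⁺ inhibits the GGPP reaction even though it boosts the GPP and FPP reactions up to 30 mM. Your recipe contains none, so that concern does not apply, and you can keep it as written.

Assay all six preparations on one day, in duplicate, from a single master mix. Include mock-infected microsomes and a tube lacking DTT. Incubate at 37 °C for three hours, with an earlier sample to confirm that product accumulates linearly. Add ethanol to stop the reactions, then internal standard, and extract with hexane for LC-MS/MS.

Subtract the mock background and divide MK-4 by time and protein mass. Average the duplicates, treat each preparation as one replicate, and choose the more active harvest. If the difference lies within the scatter, take the more convenient time.

Laboratories do not all find the same optima, so check magnesium and pH afresh if you later purify the enzyme or switch donors.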